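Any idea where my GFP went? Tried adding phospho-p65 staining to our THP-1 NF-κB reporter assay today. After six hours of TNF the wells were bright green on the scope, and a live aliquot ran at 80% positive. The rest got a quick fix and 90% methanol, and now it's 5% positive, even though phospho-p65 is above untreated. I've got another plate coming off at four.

The methanol almost certainly denatured your GFP, and a brief fix may also have let some leak out.

At four, split the cells. Run one aliquot live for GFP, and fix the rest in 4% methanol-free formaldehyde for 15 minutes at room temperature before cold methanol and phospho-p65 staining.

If you need both in the same cells, add a conjugated anti-GFP antibody after washing out the methanol. Without one, try 0.1% Triton X-100 for 10 minutes instead of methanol on a spare aliquot, checking that the phospho-p65 shift survives. Keep a fix-only tube to show which step loses the signal.

If you have a spare untreated well, give it TNF for 10 to 15 minutes as a positive control, since phospho-p65 peaks long before six hours.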